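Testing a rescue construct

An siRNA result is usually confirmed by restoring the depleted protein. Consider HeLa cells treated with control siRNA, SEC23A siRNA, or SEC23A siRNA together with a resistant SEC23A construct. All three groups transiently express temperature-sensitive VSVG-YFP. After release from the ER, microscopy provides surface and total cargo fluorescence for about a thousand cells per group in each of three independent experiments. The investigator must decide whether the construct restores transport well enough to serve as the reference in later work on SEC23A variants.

Judge rescue primarily in cells with the most cargo, and report dimmer classes separately. SEC23B probably covers modest loads, so knockdown may cost only a tenth of transport there, against roughly a third in bright cells. Pooling or excluding bright cells leaves little defect to rescue. Within each experiment, fix shared boundaries beforehand, starting with the control's brightest fifth as high. In each class, divide the knockdown and rescue medians of background-corrected surface/total signal by the control median. Rescue should return the high-class value toward one. These sizes rest on limited evidence, so first confirm your own knockdown defect.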